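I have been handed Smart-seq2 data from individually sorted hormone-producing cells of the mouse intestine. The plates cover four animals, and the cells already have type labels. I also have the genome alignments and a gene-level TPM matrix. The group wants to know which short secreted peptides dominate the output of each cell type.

This protocol samples along whole transcripts, so the matrix mixes coding reads with untranslated ones, just as bulk sequencing would. A tiny precursor with a long, deeply covered 3′ untranslated region could look dominant while contributing little peptide. Fortunately I can separate the two, which a 3′-tag protocol would not allow.

I will pool cells by type within each mouse and check the coding boundaries. For every coding gene, I need depth: bases aligned inside the coding sequence over its length, with mate overlaps counted once. I will rescale those depths to sum to a million per pool, then rank on the mean across mice.

Oligo(dT) priming can favour 3′ ends generally. I should therefore compare each candidate's ratio of 3′ untranslated depth to coding depth with those of similarly long transcripts, since no accepted threshold exists. An isolated excess suggests something specific to that gene, including faulty annotation or mapping.

Finally, I will look at the tracks for top genes and large rank changes, confirming coverage of the mature peptide. Actual release remains unmeasured.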